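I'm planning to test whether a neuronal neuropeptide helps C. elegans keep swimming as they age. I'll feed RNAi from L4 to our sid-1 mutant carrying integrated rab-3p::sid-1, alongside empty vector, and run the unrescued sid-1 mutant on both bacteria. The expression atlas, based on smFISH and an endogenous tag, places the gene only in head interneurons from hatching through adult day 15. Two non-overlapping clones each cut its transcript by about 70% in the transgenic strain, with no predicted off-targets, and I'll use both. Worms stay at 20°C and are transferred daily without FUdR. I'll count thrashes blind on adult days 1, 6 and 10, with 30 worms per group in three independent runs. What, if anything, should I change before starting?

You are starting knockdown at L4, in a strain that confines dsRNA uptake largely to neurons, against a gene detected only in head interneurons throughout the ages you will test. On its face, that is ready to run.

If you saw a faster decline in swimming and the interpretation later proved wrong, my first suspect would be knockdown outside the nervous system, since the rab-3 transgene might leak a little. But that requires the gene to be expressed elsewhere, and both smFISH and an endogenous tag say otherwise through day 15. The unrescued mutant also reveals effects of the bacteria that do not depend on the transgene, so I don't find this explanation likely.

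Off-target silencing is similarly unconvincing if two non-overlapping clones agree. The integrated array could affect swimming, but your main comparison is between diets within that strain. Starting at L4 avoids most developmental effects, and day 1 helps separate an early movement defect from a later decline, although knockdown may still be deepening then. Daily transfers keep progeny out without FUdR, and the handling is shared across groups.

A negative result would be less decisive. The remaining 30% of transcript might supply enough peptide, so no effect would not show that the gene is dispensable. That limits what you could claim, but you have already shown substantial knockdown in the relevant strain, and it is no reason to redesign the experiment.

I would start as planned, with no changes to the strains, controls or schedule. Record deaths, bagging and losses by group, so you can tell whether the day 10 survivors are comparable. In the analysis, test whether the effect of RNAi grows with age, treating run as a block so that the worms are not counted as independent experiments. I am confident the design is sound, though whether this peptide matters for swimming remains open.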